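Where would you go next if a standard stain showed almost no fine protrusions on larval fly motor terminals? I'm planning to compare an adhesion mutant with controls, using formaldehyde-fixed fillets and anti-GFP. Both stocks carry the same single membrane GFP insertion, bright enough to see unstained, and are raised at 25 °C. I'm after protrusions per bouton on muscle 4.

Best answer. Most people would blame weak labelling, but a reporter visible without staining makes that a poor first suspect.

Consider instead that you only see these tiny objects after processing. The finest membrane structures can vanish during preservation, probably because they are inadequately held in place, while thicker neighbours remain. Your boutons could thus come through without their protrusions, making a real mutant phenotype look normal.

This happens to the filopodia of adult s-LNv clock neurons, which should be counted in freshly dissected, unfixed brains. For motor terminals, treat it as a hypothesis. Pin a fillet in physiological saline and image its own fluorescence promptly with a water-dipping lens. Fix it in place, return to the same terminal, and calculate the fraction of protrusions retained. Repeat in several larvae of each genotype, because losses may differ. If retention is poor, score live fillets, keeping the insertion and temperature identical since both may influence remodelling.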